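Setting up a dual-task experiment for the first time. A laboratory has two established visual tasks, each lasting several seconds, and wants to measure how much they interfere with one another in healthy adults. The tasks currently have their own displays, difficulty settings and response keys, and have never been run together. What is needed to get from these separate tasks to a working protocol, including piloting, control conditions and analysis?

I'd build one combined trial and run it under three instructions: do task A, do task B, or do both. Keeping displays and timing identical lets you attribute any cost to performing the second task.

1. Start and end the tasks together, allowing time to encode both. If one involves memory, placing the other in its retention interval can push the cost onto memory and make the inner task look unaffected. That arrangement does avoid competition during encoding, so it is useful if your question concerns storage alone, but an absent cost on the inner task is then weak evidence.

2. Merge them into one program. Make the stimuli easy to distinguish, check that neither masks the other, and check for dropped frames. Require central fixation, ideally with eye tracking.

3. Separate the responses. Use one hand per task and collect unspeeded answers at the end. Show both probes together, and only then ask about one randomly chosen task. This avoids interference from a first report, although it doubles the dual-task trials needed. If speed is the measure, counterbalance hands and expect some response-related cost.

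4. Recalibrate in the combined display, because the old settings may not transfer. After practice, staircase each task alone to about 80% correct for two-choice responses, then fix the difficulty.

5. Pilot six to eight people. Look for dual-task scores clear of chance, stable baselines and nobody abandoning a task. Ask what strategies they used.

6. Run short, counterbalanced blocks, collecting about 100 responses per task per condition, over two sessions if necessary. Give about 20 dual-task practice trials first, and reward both tasks equally. Around 34 participants gives 80% power for a within-person effect of d = 0.5.

7. Preregister exclusions and analyse each task's single-minus-dual cost, using d′ or a logistic mixed model. Report confidence intervals, and use an equivalence test before claiming no cost.

Always examine both costs together, because people often protect one task and let the other suffer. If that happens, add blocks rewarding each task in turn to see whether performance trades off. To argue that the interference is specific to these tasks, also add an equally difficult control task, such as an auditory one.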